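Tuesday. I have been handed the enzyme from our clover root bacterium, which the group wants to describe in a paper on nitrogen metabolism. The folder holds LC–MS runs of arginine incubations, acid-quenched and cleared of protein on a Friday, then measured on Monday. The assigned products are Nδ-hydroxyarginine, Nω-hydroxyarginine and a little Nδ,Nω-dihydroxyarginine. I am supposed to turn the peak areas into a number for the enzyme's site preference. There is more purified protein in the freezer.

I could divide one monohydroxy area by the other, but that assumes the enzyme made both. The small dihydroxy peak bothers me. It may have been much larger on Friday, since that compound can lose a hydroxyl unaided. If it loses the one that went on first, I get an isomer the enzyme might never produce. An enzyme-free incubation won't help, because it has no dihydroxy compound to decay.

What I most need is to watch one sample change with the protein gone. I'll thaw enzyme, run a new time course and inject every cleared aliquot promptly, with identical waiting times. The isomers may overlap on the column, so I need distinguishing MS/MS fragments, confirmed on authentic compounds.

Then I'll leave those vials at room temperature and rerun them that evening, the next day and the next week. An internal standard will keep evaporation or drift from passing for growth. Anything that gains while the dihydroxy signal fades has a source other than the enzyme.

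Next, is that source fast enough to affect even fresh injections? I'll calibrate the responses and get k by fitting the dihydroxy concentration to D(t) = D₀exp(−kt). Each isomer's gain divided by the loss of D gives its yield, f. Its expected amount from decay is about f·k·∫D dt, integrated through incubation and handling. If I find clearly more, something else probably makes it. I must remember that k in acid may differ from k in assay buffer.

Finally, I'll feed the enzyme each isomer separately and examine the earliest samples. A true intermediate should be carried onward, while a decay product should show up behind dihydroxyarginine.

I shouldn't prejudge this. The case for reversion is thin, and nitric oxide synthase shows that direct Nω hydroxylation is possible. I'll hold off on the ratio until I have seen the aged vials.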